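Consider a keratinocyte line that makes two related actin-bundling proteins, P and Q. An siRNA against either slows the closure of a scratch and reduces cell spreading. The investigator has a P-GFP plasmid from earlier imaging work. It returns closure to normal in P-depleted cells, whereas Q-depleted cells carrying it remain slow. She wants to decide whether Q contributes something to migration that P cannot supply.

The decision requires untagged P. A tag can lower activity or hinder binding, and the function that remains may cover P's usual role while falling short of Q's. Complete self-rescue, even in the same scratch assay, therefore cannot show that the failure belongs to P itself.

1. Build untagged P and Q with silent changes that make them resistant to the siRNAs. Use a vector that produces a fluorescent marker as a separate protein.
2. In each knockdown, test marker alone, untagged P and untagged Q. Run P-GFP in parallel, and include cells given control siRNA.
3. Compare expression by immunoblot, using an antibody that recognizes both forms of P. Otherwise a difference in dose may pass for an effect of GFP.
4. Measure migration of the fluorescent cells. Compare each rescue with the unrescued knockdown to detect improvement, and with control cells to see whether recovery is complete.
5. Interpret the untagged result. If P restores migration after Q depletion, it can substitute at that expression level, whatever the fusion did. If P is adequately expressed and rescues its own depletion, yet fails where Q succeeds, there is evidence for a Q-specific function.
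6. Assess spreading separately, and likewise Q's ability to replace P. Substitution can hold for one readout or direction only.

Until this is done, report that P-GFP corrected loss of P but not of Q, and that substitution by native P remains untested because the tag may limit it.

Only failed rescues carry this doubt, since a fusion that rescues has demonstrated substitution. Tagged and untagged proteins often agree. The evidence that they can disagree in this way is narrow, leaves the mechanism open, and does not exclude differences in expression. Running both forms together with a blot is how to check a particular pair.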